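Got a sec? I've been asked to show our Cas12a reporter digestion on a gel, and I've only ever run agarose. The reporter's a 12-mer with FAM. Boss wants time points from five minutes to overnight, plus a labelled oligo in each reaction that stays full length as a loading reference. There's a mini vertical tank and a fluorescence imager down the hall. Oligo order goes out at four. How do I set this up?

Use a 20% polyacrylamide, 7 M urea TBE gel, or precast 15% to avoid handling neurotoxic acrylamide.

1. Order a FAM-labelled 25-mer entirely in L-DNA as the reference. With LbCas12a, a 16-mer with locked nucleic acid (LNA) at every position should also survive, whereas phosphorothioate, 2′-O-methyl and partly LNA strands can still be cut. Protection varies between setups, so check the reference stays full length overnight with activated enzyme. If neither is available by four, order ordinary DNA and add it after quenching. Your reporter should be quencher-free.
2. Digest 500 nM reporter at 37 °C with 200 nM reference. Sample at 0, 5, 15 and 60 minutes and overnight, including an overnight no-target control.
3. Quench with equal volumes of 95% formamide, 25 mM EDTA, then heat at 95 °C for five minutes.
4. Prerun for 20 minutes, flush the wells and run 10 µL at 180 V for about 45 minutes. Keep tracking dye in a spare lane because it masks bands.
5. Image unstained on the FAM channel.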